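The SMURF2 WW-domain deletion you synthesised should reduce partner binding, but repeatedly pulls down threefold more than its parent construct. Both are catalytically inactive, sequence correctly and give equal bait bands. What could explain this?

My best bet is that the deletion opens up SMURF2. Its C2 domain and WW1 region help hold it closed against the HECT domain, even in an inactive enzyme. The parent may therefore be a low, masked baseline, with the sites you exposed outweighing the one you removed.

1. If binding moves to a remaining site, mutating the partner's PY motif, if present, should abolish it for WW contacts. Test the WW domains as short fragments too. Otherwise, test C2 and HECT separately.
2. The deletion may misfold and become sticky. Spin lysates at 100,000 g for 30 minutes and blot pulldowns for HSP70 and an unrelated protein.
3. It may relocalise and meet more partner. Mixing separately expressed lysates should then remove the difference.

Next, compare both constructs with and without an independent opening mutation, such as C2 F29A/F30A, checking partner inputs. If opening explains the gain, the deletion should lose its advantage. For a binding-dead control, favour the partner's motif mutant, since a WW point mutant could also open SMURF2.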